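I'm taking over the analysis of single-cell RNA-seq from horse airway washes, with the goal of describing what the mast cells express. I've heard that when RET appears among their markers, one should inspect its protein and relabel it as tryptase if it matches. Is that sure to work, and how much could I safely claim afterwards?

Yes, the pattern is real. For at least one way of annotating EquCab3.0, RET sits with MS4A2 and FCER1A among the top lavage mast cell markers, and it marks these cells in both HIVE and Drop-seq data. And yes, inspecting the protein will distinguish a tryptase from the RET kinase, because they differ greatly in length and belong to unrelated families.

What I can't assume is the answer for my own file. A misnamed tryptase is the probable explanation, supported by reports of close similarity and an intact active site, but I don't know which NCBI or Ensembl releases are involved. I'll start from probable tryptase and confirm it. Simply reading the symbols could have me claiming kinase expression and no tryptase.

First I'll pick out the cluster expressing MS4A2 and FCER1A and scan its top 25 genes, ordered by log2 fold change, for RET. Then I'll open the annotation that actually built the matrix and search for RET, TPSAB1 and TPSB2. If a properly named tryptase holds counts, I'll use it.

Next comes the part that decides the matter, which is aligning the RET product with the human tryptases NP_003285.2 and NP_077078.5. I need a close match, around 275 residues, all three members of the His-Asp-Ser triad, and expression in my mast cells. If I see a kinase of around 1,100 residues, I'll leave its name and hunt through the reference with the human proteins.

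Even a good match won't tell me whether I'm counting TPSAB1, TPSB2, a related gene or several at once. Inspecting the proteins behind other odd markers seems worth trying too, though it hasn't been shown to work generally.

For this dataset, a match is enough for me to claim tryptase expression. I'll name the entry "tryptase (annotated as RET)" and repair its mapping before converting orthologues or testing pathways.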